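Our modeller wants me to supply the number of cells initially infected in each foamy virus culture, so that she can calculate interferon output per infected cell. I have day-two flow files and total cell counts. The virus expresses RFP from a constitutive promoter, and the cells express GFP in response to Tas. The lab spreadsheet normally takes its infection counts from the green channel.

Green cells arise only once a weak internal promoter has supplied Tas, whereas red can also come from silent or defective genomes. Green counts could therefore miss roughly nine infections in ten, inflating her per-cell output about tenfold. Tas-linked RFP would miss those cells too.

I will multiply total cells by the red fraction and list double positives separately as active infections. The tenfold gap is not established across systems, so I will calculate ours from the files. Before calling these initial infections, I also need secondary spread ruled out.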